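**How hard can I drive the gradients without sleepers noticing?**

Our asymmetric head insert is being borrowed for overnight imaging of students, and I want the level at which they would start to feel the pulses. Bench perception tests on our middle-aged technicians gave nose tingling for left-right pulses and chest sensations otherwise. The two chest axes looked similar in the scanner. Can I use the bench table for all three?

Copying that table could leave your students awake with tingling noses. The left-right threshold can be far lower in the scanner even when the other two hold up, because older volunteers and shallow head placement inflate it most.

Measure it in 20–30 awake students, using your RF coil at full working depth, verified by imaging. Increase amplitude to first sensation at several rise times, and operate well below the median. Also test 2 and 4 cm outward. The gain may be near 20 mT/m per centimeter, but that estimate reflects only one coil.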